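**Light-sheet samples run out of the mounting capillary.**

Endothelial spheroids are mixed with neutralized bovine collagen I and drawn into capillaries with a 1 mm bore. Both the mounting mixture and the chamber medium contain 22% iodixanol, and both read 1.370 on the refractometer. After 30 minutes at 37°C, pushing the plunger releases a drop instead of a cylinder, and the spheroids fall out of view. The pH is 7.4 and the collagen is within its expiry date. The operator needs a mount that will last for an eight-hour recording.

**Likely cause:** Iodixanol was present while the collagen was supposed to form fibrils. It inhibits that assembly, and a concentration of just 3% can leave the mixture fluid. The protein is probably undamaged, since gelling ability returns after dialysis. Trimming the concentration is unlikely to help, because matching cells requires about seven times that amount.

**Remedy:** Form the cylinder first, and raise its index afterward.

1. Wash the spheroids into iodixanol-free medium so that none carries over.
2. Neutralize fresh collagen on ice at 1x salt, also without iodixanol. Add the spheroids and load the capillaries.
3. Hold them at 37°C for 30–60 minutes. Proceed when the collagen is turbid and a spare portion withstands tilting.
4. Extrude the cylinder into isotonic medium with about 22% w/v iodixanol, keeping it supported. Gel left inside glass can exchange only through its open end.
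5. Replace the bath two or three times. Equilibration takes roughly thickness squared divided by diffusivity, or an estimated hour for 1 mm.
6. Adjust the bath using index ≈ 1.335 + 0.0016 × percent iodixanol, guided by refractometry and the sharpness of deep structures.
7. Fill the chamber with that same medium, since a plain bath would draw the iodixanol back out.

**Verification:** The response of assembled fibrils to iodixanol has not been measured. Prepare three samples without spheroids, leaving one untreated, soaking one after setting and premixing the third. Assess them by tilting or rheometry, because index matching reduces cloudiness even in a sound gel. If the premixed sample alone fails, the diagnosis is supported. Make sure a soaked cylinder survives eight hours, then assess cell survival and spreading.

**Limits:** The evidence is sparse and concerns bovine collagen. Repeat the check for rat tail material, and do not assume that longer warming will rescue a premix.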